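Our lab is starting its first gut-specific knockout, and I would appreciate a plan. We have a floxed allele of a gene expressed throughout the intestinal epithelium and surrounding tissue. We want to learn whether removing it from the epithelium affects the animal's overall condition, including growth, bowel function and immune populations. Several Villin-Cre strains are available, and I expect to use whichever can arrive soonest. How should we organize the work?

Choose the strain by how thoroughly it deletes. A patchy driver leaves working epithelium that appears able to cover for mutant tissue, so the quickest option could give you a false negative. With Lsd1, for example, mosaic Tg(Vil1-cre)20Syr knockouts tend to look healthy, while complete deletion with JAX 021504 brings slow growth and diarrhea. Not every lab sees such a pattern, and alleles differ, so run a pilot with yours.

1. Cross a candidate such as JAX 021504 to fl/fl mice, then backcross Cre-positive fl/+ pups to fl/fl. Expect one quarter knockouts and one quarter Cre-negative fl/fl controls.
2. Prepare duodenal, jejunal, ileal and colonic Swiss rolls from several knockouts. Stain for your protein, confirming signal in the stroma. PCR cannot replace this step.
3. Work out the share of crypts still positive in each roll. Expand only when it is close to zero everywhere, and otherwise try another driver.
4. Begin weighing by day 14, and score the crypts again when the experiment ends.

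Villin-CreERT2 offers an adult cross-check, but it needs separate validation and cannot stand in for lifelong loss.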